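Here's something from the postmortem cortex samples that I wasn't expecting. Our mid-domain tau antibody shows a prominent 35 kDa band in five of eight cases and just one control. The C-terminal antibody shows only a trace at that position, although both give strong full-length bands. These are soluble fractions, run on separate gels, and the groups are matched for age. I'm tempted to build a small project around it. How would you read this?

My best bet is a tau fragment that retains the mid-domain. It may lack the C-terminal epitope, but an antibody can detect full-length protein strongly and an epitope-containing fragment weakly, so the trace doesn't settle that. It deserves a pilot, but five cases against one control is only suggestive.

The main question is whether cleavage happened before or after death, because calpains readily cut tau postmortem. First plot the fragment's signal, normalized to total protein, against postmortem interval, tissue pH and storage time. Then blot for spectrin breakdown products at 145 and 150 kDa to see whether it tracks general proteolysis.

A difference between gels or antibody cross-reactivity is less likely, and both are easy to check. Prepare fresh extracts with protease inhibitors and 5 mM EGTA, and probe one membrane with both antibodies in two colors, if their species or isotypes allow. Confirm with a second mid-domain antibody, include a secondary-only control, and use an N-terminal antibody to look for that end. Try a second C-terminal antibody too, since the known Tau35 fragment retains the C-terminus and remains a candidate.

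If the band holds up, test an independent cohort matched for postmortem interval, including the sarkosyl-insoluble fractions and a relatively spared region. Immunoprecipitation and mass spectrometry of the excised band, comparing peptide coverage with full-length tau, can then help locate the cut and show which ends remain. I'd commit to the project if the fragment replicates and follows pathology, and drop it if it mainly follows tissue handling.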